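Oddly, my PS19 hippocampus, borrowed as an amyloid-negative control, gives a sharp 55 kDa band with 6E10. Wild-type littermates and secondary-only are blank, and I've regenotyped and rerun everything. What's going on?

My best bet is that you're detecting the transgenic human tau, which is abundant in PS19 and runs at roughly 55 to 65 kDa. PS19 hippocampus can give this band with 6E10, right where a putative 56 kDa Aβ dodecamer would run, but these mice have no human APP, so it can't be human Aβ. Provided your secondary-only control included PS19 lysate, mouse IgG heavy chain is excluded too.

Tau isn't confirmed as the source, so I'd consider these explanations, in order:

1. 6E10 may be binding weakly to overexpressed tau. Load 10 to 20 µg and titrate the antibody down against an APP-positive sample.
2. A tau antibody may be carrying over from reused primary, a contaminated tube or a stripped membrane. A new vial on a fresh membrane fixes that.
3. 6E10 may be recognizing something that rises with pathology, such as GFAP near 50 kDa. That band should be weak in young PS19 mice.

Run one fresh blot with new 6E10 and rabbit total tau in separate channels, including single-primary strips to check bleed-through. If the band survives and overlays tau, immunodeplete tau and see whether it disappears compared with a mock depletion. Recombinant human tau makes a useful extra lane. Aβ peptide competition won't settle it, because it can block cross-reactive binding too.

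If your experimental mice have no human tau, use wild-type or APP knockout tissue as your negative control. If they do, keep a tau-only lane as well, since wild-type can't reveal this band. Leave any matching band out of your Aβ totals until you confirm it with an independent antibody such as 82E1. Don't subtract the PS19 signal, because tau levels differ between lines.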